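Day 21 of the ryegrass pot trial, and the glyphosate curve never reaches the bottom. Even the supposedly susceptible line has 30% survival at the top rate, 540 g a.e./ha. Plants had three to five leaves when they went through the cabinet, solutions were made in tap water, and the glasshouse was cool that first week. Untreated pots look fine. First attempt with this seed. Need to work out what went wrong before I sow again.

Most likely your top rate was too low for the conditions. A rate of 540 g a.e./ha can leave susceptible ryegrass alive when it is cool and plants are starting to tiller. In order, I'd consider these causes:

- Cool weather and larger plants slowed the kill. Keep these pots until day 28 to 35, then clip survivors and check for regrowth. Next time, spray at two to three leaves and hold at about 20/15°C.
- Hard tap water tied up some glyphosate. Check your supplier's hardness figure, and use deionised water or add 1 to 2% ammonium sulfate before the herbicide.
- The dose fell short. Recheck cabinet output, any required surfactant, and that you calculated in acid equivalent, since using the isopropylamine salt figure underdoses by about a quarter.
- The seed isn't fully susceptible. Vigorous survivors beside dead neighbours would point this way, whereas uniform stunting suggests weak treatment.

For the next sowing, use 0, 67, 135, 270, 540, 1080, 2160 and 4320 g a.e./ha with at least four pots per rate, and include a verified susceptible line. Add a tap water comparison at 270 and 540, and record shoot dry weight as well as survival.

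If the verified line dies and yours survives, replace your susceptible seed. If both survive 1080, check the product and cabinet.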